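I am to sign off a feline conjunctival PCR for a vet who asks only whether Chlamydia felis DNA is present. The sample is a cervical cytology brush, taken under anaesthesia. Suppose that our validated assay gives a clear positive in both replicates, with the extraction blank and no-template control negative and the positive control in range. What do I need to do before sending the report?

Most people would check the controls and report the positive, and that is right here.

The brush would give me pause if I were planning collection and needed all the host DNA I could get. With healthy eyes in anaesthetised cats, one small flocked swab outyields a cervical brush about five- or sixfold on average, despite being softer. I would also look hard at sample adequacy if the result were negative and the host control weak.

But this case is a clear positive, and the only question is presence. The brush has collected enough target to detect, the replicates agree, and the clean negative controls give no sign of contamination. More cat DNA could not change that answer. I am not estimating bacterial load or saying which device finds more infections, so sampling the cat again would add handling and delay for no benefit.

I will confirm the sample identity as usual and send the report as "Chlamydia felis DNA detected".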